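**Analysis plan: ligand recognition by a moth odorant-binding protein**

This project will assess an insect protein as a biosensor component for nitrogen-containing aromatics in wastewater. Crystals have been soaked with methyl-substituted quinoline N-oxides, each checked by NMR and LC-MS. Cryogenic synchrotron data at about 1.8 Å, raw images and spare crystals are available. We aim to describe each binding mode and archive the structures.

Ligand connectivity will be assigned from density before contacts are interpreted. An N-oxide oxygen can relocate to carbon, most probably yielding a 2-quinolone, so fitting the verified stock compound could produce a convincing but incorrect model. Precedent is limited, and a radiation origin remains unproven.

1. As the primary analysis, we will calculate difference maps before placing ligands or cavity waters, orient each ring using its outline and methyl group, reject flipped poses and locate the oxygen.
2. Following N-oxide refinement, an isolated negative oxygen peak will suggest loss. An additional positive peak 1.2–1.4 Å from a neighboring carbon will suggest migration.
3. Plausible isomers will receive individual restraints and identical refinement. Local residual density, oxygen-to-ring B-factor comparisons and hydrogen bonding will decide between them.
4. For altered ligands, we will compare sufficiently complete early and late frames and examine unexposed crystals chromatographically. Growth with dose will implicate X-rays, while no change will be inconclusive.
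5. We will deposit the supported species and list the soaked compound alongside it. Unresolved cases will remain N-oxides, marked uncertain. Contacts of a relocated oxygen will not count as evidence of N-oxide recognition.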